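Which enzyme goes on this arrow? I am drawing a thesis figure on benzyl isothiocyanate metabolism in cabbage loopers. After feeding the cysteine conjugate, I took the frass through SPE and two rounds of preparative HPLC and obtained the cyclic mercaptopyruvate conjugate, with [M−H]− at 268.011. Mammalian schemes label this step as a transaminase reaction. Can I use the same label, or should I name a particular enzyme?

Leave it unassigned until you know what fresh frass contains. The hydroxy compound you isolated has a possible second source: its 4-amino analogue can convert to it spontaneously during SPE and preparative HPLC. That analogue keeps cysteine's nitrogen, suggesting oxidation to an imine and ring closure. This is known only for sulforaphane in one beetle, so your loopers need their own check.

Run a new extract straight onto reversed-phase LC-MS, with frass from a precursor-free diet as the control. Plot m/z 267.027 and look ahead of your known peak. Then see whether cleanup drains that signal while 268.011 grows.

Next, feed the [¹³C₃,¹⁵N]cysteine conjugate, as carbon labels alone say nothing about nitrogen. The amino form should move up four daltons and the hydroxy form three, putting both at nominal 271 with different retention times.

If that happens, draw cysteine conjugate to amino form as "proposed oxidation", then amino to hydroxy as "spontaneous, possibly during workup". Parallel transamination remains possible. Favor the transaminase label if even fresh frass and short tissue incubations lack the amino form and the reaction requires a keto acid.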